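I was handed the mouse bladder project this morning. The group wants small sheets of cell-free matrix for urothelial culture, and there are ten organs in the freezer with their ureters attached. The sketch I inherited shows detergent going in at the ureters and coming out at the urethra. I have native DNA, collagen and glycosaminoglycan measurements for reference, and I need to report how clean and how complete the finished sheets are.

A rushed report could blame the detergent for damage caused by filling. In rats, urethral outflow distends the bladder, thins it, strips much of its matrix and leaves at least twice the DNA that open drainage does. I only need sheets, so I will snip off the apex, feed both ureters and widen the cut if anything pools. The rat rate of 3 ml/min is not established for mice. I will start slower and check a pilot against native tissue using all three assays, DAPI staining and wall thickness.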